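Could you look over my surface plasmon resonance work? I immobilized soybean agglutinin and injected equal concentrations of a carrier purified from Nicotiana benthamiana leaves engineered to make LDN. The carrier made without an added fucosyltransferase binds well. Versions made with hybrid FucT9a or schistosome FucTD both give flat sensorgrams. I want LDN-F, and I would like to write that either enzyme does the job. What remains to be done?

Your chip senses accessible GalNAc, so masked and missing GalNAc both give flat traces. In this host, FucTD tends to yield mostly LDN-F, whereas FucT9a yields less, alongside substantial fucosylated terminal GlcNAc. That pattern rests on one carrier, so test yours.

Blot all three preparations with anti-LDN-F. Then take mass spectra of PNGase A-released glycans before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, confirming that the control digests fully. Both fucosylated products survive, but the one lacking GalNAc is 203 Da lighter. Compare the enzymes by each product's share of total glycan intensity after digestion.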